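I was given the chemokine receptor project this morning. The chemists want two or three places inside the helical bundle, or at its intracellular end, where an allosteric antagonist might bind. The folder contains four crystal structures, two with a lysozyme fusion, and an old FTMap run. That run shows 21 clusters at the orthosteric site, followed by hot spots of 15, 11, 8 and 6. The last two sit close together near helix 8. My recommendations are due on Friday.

If I demanded 16 clusters, as I would for a soluble enzyme, only the orthosteric site would survive. That would be a poor filter, since potent GPCR modulators can occupy hot spots half that size. I need each pocket's standing within its own map.

The 15 and the 11 already qualify by being in the top three. If the 8 and the 6 occupy one cavity, with centers about 5 Å apart or less, I can treat them as 14, which takes third place. Pooling has little validation, so I'll inspect that cavity myself.

For the final list, I'll cut away the fusions, complete the side chains, and put all four helical bundles through both FTMap and FTSite. FTSite groups neighboring hot spots and scores contacts, so it may catch something FTMap underrates. One top-three placing, from either program on any structure, earns a pocket its place. Superimposing the crystallographic ligands and lipids will expose orthosteric and lipid sites.

On Friday I'll use counts to order the candidates and explain that binding still needs testing.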